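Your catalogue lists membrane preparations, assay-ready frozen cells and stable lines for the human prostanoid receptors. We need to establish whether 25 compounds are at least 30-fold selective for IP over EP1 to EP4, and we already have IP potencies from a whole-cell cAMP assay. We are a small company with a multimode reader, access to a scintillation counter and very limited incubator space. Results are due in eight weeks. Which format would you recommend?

I'd choose assay-ready frozen cells. They need little incubator space and give functional potencies that you can compare with your IP data, whereas stable lines would take weeks to expand.

1. In weeks one and two, establish the assays with PGE2. Use cAMP accumulation for EP2 and EP4, inhibition of forskolin-stimulated cAMP for EP3, and IP-One or calcium for EP1. Check your reader first, since IP-One needs time-resolved FRET and calcium needs injectors.

2. In week three, screen all 25 compounds in duplicate at 30 and 100 times their IP EC50s, solubility permitting. Also test against an EC80 of PGE2 to catch antagonists.

3. In weeks four to six, run ten-point curves on anything active, on three separate days, and confirm the negatives. That leaves two weeks for repeats.

Order one lot per receptor, plus parental cells, since endogenous EP2 or EP4 can mislead you. Include some IP cells and a reference agonist to connect the results with your existing potencies, because receptor reserve can distort selectivity ratios.

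Membranes are the practical choice if your 30-fold criterion means binding affinity. Use tritiated PGE2 competition for the EP receptors, but measure IP binding too, typically with tritiated iloprost, because dividing an EP Ki by your cellular IP EC50 won't give a valid selectivity ratio. Disrupting cells can lower affinity more at EP2 and EP4 than at IP, which could overstate your selectivity. This may not hold for every preparation, so check leads and borderline compounds by whole-cell binding.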